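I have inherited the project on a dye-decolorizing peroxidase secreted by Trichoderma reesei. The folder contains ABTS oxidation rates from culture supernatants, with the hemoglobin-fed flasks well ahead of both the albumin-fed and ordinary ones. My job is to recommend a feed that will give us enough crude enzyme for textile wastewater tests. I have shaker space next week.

I am tempted to call this a heme shortage, but hemoglobin is almost entirely protein by mass. Does the albumin result settle that? It does not, because albumin also does little for manganese peroxidase in Aspergillus niger, where soy and milk can nevertheless match hemoglobin. That holds even with prtT deleted, and hemin can fail altogether. The evidence is inconsistent across labs and my fungus is different, so I need my own comparison.

I will bracket 5 g/L soy protein and 7.5 g/L skim milk, using 50 g/L stocks given 15 minutes in the autoclave. I also need filtered hemoglobin at equivalent protein doses, an unsupplemented baseline, and fresh hemin both alone and with milk. Everything gets 5 g/L casamino acids so that amino acid supply is less likely to explain a gain.

I will take four daily readings, subtract blanks, and compute (test − baseline)/(hemoglobin − baseline) for each day. If soy or milk reaches roughly one, I will recommend it, since crude enzyme is all we need. Heme becomes my priority only if the hemin flasks show a benefit.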